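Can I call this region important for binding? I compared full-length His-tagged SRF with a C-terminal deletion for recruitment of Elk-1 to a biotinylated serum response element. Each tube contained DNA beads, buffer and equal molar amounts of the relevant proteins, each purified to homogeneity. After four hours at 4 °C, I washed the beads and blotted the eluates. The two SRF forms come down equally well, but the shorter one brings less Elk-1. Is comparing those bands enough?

Yes, the usual comparison suits this experiment. Subtract the Elk-1 signal on DNA beads without SRF, divide by recovered SRF, and compare the constructs across independent repeats, keeping exposures within the linear range.

This reading becomes risky when binding takes place in cell lysate. Proteasomes can remain active there despite the cold and an ordinary inhibitor cocktail, and they may selectively destroy a truncated bait, which then looks like a poor binder. In that setting, you would add a proteasome inhibitor, such as 20 µg/mL MG-132, to every lysate and check that the baits survive the incubation.

Your proteins are purified, however, so your tubes have no source of proteasomes, and equal SRF recovery agrees with that. You can leave MG-132 out. You also pipetted the same amount of Elk-1 into each tube, so neither construct had a chance to alter its expression.

If the difference repeats, conclude that the deleted region contributes to Elk-1 recruitment on this element. Name the element in your report, since recruitment can depend on site configuration.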